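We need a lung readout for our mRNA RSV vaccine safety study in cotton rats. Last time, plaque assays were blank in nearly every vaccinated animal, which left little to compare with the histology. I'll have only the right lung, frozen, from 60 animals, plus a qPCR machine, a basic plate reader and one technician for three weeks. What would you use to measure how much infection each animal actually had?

I'd use RT-qPCR for RSV N RNA. It usually gives graded values below the plaque assay's limit, isn't masked by antibody in the homogenate, and fits easily into three weeks.

1. In week one, validate a published assay matching your challenge strain on spare positive and uninfected lung.
2. Pulverize each whole right lung frozen, since infection is patchy. Put 20 to 30 mg straight into lysis buffer and bank the rest.
3. Extract in batches of 12 with groups mixed, including a blank each time.
4. Run duplicates with equal RNA input, a standard curve and a cotton rat reference gene such as beta-actin. Keep week three for repeats.
5. Plot log copies per gram against each animal's histology score, flagging values below the quantification limit.

N RNA also comes from leftover inoculum and neutralized virus, so low positives don't prove replication. Oligo(dT) priming favors viral mRNA and reduces that background. If you need firmer evidence, run a tagged, strand-specific assay on the banked tissue. I'd skip antigen ELISA, which is less sensitive and can be blocked by vaccine antibody.

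This measures burden at necropsy, so it can miss infection cleared earlier. If the animals haven't been challenged yet, add a few given UV-inactivated virus to define the inoculum background. If the design is still open and you need culturable breakthrough, consider a barely seroconverting dose plus challenge with the other RSV subgroup, which weak antibody blocks less well. That approach is for vectored vaccines, so pilot it with mRNA.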